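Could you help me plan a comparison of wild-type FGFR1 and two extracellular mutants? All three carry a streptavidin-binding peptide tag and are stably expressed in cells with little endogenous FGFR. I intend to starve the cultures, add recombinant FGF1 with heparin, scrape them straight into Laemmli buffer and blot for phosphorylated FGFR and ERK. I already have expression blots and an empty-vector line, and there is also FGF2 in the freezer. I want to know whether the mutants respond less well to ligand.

Go ahead with FGF1. It would be a concern if you were measuring ligand recovered on streptavidin-agarose, because it can stick to that resin and be mistaken for receptor-bound protein. In that experiment I would start with FGF2 and an empty-bead control. Your cells go directly into sample buffer, however, so nothing touches resin. The tag alone gives you no reason to switch.

1. Seed the three receptor lines and the empty-vector line at matching densities, then starve them of serum for the same period.
2. Run a short time course on wild type to choose an early point with a clear response. Around 5 to 15 minutes is a usual starting range.
3. Treat each line with an FGF1 dilution series, such as 0, 1, 10 and 100 ng/mL. Keep heparin constant, including in the wells without ligand.
4. Put the plates on ice, rinse with cold PBS, scrape into Laemmli buffer and heat promptly.
5. Blot for phosphorylated FGFR, total FGFR1, phosphorylated ERK and total ERK, keeping exposures within the linear range.
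6. Divide each phosphoprotein signal by its total protein signal. Subtract the same line's unstimulated value to obtain the induced response, and report the baseline too, since a mutation may change it.
7. Repeat on separate days and compare the dose-response curves. Use the empty-vector line to judge how much endogenous receptors contribute.

Pay particular attention to the lower doses and to receptor phosphorylation. ERK activation is amplified downstream and can plateau even when a receptor is partly impaired.

If a mutant responds weakly, measure its surface expression before attributing the defect to binding. Your expression blots include receptor retained inside the cell, where added ligand cannot reach it. With comparable surface levels, a reproducibly weaker curve supports reduced responsiveness to FGF1.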